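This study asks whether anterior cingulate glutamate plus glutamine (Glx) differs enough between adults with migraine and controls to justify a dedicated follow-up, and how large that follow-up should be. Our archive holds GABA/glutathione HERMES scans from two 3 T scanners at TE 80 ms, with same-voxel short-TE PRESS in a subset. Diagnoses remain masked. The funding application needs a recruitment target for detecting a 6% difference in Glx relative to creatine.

Each HERMES scan cycles through four editing conditions, which are added to form a sum spectrum (SUM) or combined as GABA-on minus GABA-off to form a difference spectrum (DIFF). Both draw on all transients. Although SUM avoids subtraction, its adult Glx generally has the greater between-subject coefficient of variation (CV) and may reflect linewidth. Defaulting to it could inflate our target and make poorer spectra look like a migraine effect.

**Outcomes.** The follow-up will use short-TE PRESS as its primary measure, because neither HERMES estimate reliably preserves the PRESS ranking, even after rescaling or tissue correction. The archive analysis will be exploratory, using DIFF with SUM as a sensitivity analysis. Estimates will never be pooled.

**Blinded checks.** Evidence across laboratories is mixed, and software or basis sets may change the pattern. We will therefore tabulate each measure's CV (100 × SD/mean) and linewidth correlation by scanner. We will also review frequency drift, which affects Glx co-editing in DIFF. A lower CV will not be taken as proof of accuracy.

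**Agreement.** In the paired subset, we will calculate consistency intraclass correlations with PRESS and Spearman correlations controlling for linewidth. We will regress paired percentage differences on pair means, reading a slope as possible proportional bias. Any substitution will require consistency above about 0.75.

**Group comparison.** After unmasking, we will compare spectral quality between groups and regress Glx on diagnosis, linewidth and scanner. A null HERMES result alone will not rule out the follow-up.

**Recruitment.** We will use n = 16 × (CV/6)² per group, giving about 80% power at two-sided α = 0.05. Provisional CVs of 8% for PRESS, 15% for DIFF and 24% for SUM imply 29, 100 and 256 participants per group. The application will use our own cingulate PRESS CV, since that is the measure the follow-up will collect.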